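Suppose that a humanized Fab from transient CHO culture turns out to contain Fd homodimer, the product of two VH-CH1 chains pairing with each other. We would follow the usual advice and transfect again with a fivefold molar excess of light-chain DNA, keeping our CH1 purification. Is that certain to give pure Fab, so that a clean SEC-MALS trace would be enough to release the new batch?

No. Start with the two ways that a susceptible Fd can be secreted: joined to light chain, or joined to another Fd through a Fab-like interface. Changing the DNA ratio leaves that interface intact. The fivefold mix is the first thing to try, since in IgG it can make a few percent of dimer undetectable at some cost in yield, but it may not clear higher levels or carry over to Fab.

Now let the chain masses be H and L, and let the remaining homodimer weight fraction be f. For the co-eluting mixture, SEC-MALS reports approximately:

M = (1 − f)(H + L) + f(2H) = H + L + f(H − L).

Because H and L are both near 25 kDa, M stays near 50 kDa for any f. Success and failure thus look alike, as they also do by CH1 binding, band size and melting range.

Non-reduced intact LC-MS instead gives separate peaks at H + L and 2H, each less about 2 Da per disulfide. Calculate both values, measure the new batch, and release it only if Fd–light is present and Fd–Fd is undetectable.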